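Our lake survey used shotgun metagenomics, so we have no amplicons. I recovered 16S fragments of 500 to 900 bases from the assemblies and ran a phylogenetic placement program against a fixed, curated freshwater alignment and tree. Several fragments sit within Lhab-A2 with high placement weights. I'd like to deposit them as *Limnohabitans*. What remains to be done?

Your placement weights assume that the reference alignment and tree are right, and shotgun sequencing does nothing to test that. Among such close genera, a few misaligned bases can unite separate lineages. Lhab-A2 itself seems to hold both *Limnohabitans* and a *Polaromonas*-related group, so rebuild the reference framework before depositing.

1. Collect references from across the candidate tribes, plus nearly complete genes from cultures of every adjacent genus, including *Limnohabitans*, *Polaromonas*, *Curvibacter* and *Rhodoferax*.
2. Delete the existing gaps and run MAFFT on references and fragments together, leaving nothing fixed.
3. Infer maximum likelihood and Bayesian trees under the best-fitting model, and compare them with trees from the old alignment.
4. Cut the dataset to the region each fragment covers and rerun. Require the realigned groups to stay supported.
5. Identify which branch of Lhab-A2 each fragment joins. If the sites are covered, the *Limnohabitans* branch should match probes R-BT065 and Rho-BAL47, and the other should match neither.

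Deposit fragments with shifting placements or conflicting signatures as Comamonadaceae, noting the tribe.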